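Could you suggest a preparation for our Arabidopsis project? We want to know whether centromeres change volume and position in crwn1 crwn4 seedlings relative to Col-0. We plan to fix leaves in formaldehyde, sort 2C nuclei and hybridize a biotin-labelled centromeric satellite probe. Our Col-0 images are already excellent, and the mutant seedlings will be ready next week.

Formaldehyde can suppress FISH signal in one genotype while sparing another, even at a satellite, so good Col-0 images do not validate the mutant preparation. Pilot both at 0.1%, 0.3% and 1%, with time and temperature held constant. Count the fraction of intact nuclei showing any signal, including diffuse patches. Run the comparison at one concentration that gives high, similar detection, preserves DAPI outlines and retains the familiar Col-0 pattern. The 0.1% figure rests on limited Marchantia evidence, so let your own pilot decide.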